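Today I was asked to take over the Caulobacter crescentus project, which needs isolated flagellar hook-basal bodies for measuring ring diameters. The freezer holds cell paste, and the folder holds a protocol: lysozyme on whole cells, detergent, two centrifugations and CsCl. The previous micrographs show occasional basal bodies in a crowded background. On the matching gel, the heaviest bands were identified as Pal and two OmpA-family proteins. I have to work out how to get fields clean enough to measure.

Why would such small proteins pellet with a basal body? They can all bind peptidoglycan, so I suspect they are riding on scraps of wall that the enzyme never reached. Successful lysis only tells me that the wall was breached. Another gradient would probably collect the same scraps.

I want the lysozyme to act once the membranes are gone and the wall is concentrated. I will lyse in 1% dodecyl maltoside with nuclease, clear the debris, and sediment the extract at 140,000 × g for 40 minutes. That pellet gets 15 minutes at 37 °C in 0.5 mg/mL lysozyme, 5 mM EDTA, 50 mM Tris pH 7.5, 500 mM NaCl, 1% dodecyl maltoside and protease inhibitors. A repeat spin should bring down basal bodies without the detached proteins, ready for CsCl.

The tethering is only an inference, so I will keep half the paste for the old protocol and compare purity and yield. I will also check that basal bodies are not lost with undigested wall during clarification. If warming damages them, I will digest cooler for longer.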